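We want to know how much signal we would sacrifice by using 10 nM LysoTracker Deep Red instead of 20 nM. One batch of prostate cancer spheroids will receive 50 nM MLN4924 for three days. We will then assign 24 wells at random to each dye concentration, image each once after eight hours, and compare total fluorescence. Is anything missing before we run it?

Best answer: People will mention cumulative bleaching, but you image each well only once.

A subtler issue with whole-object scores is that a group can lead through some incidental advantage. Genome regions with little recombination can look rich in Neanderthal ancestry, for instance, probably because their longer segments are easier to spot. With Deep Red the advantage is living mass. The dye marks viable outer layers, so across drug doses its total sinks along with ATP, and dimmer wells needn't have poorer staining per cell.

For that to distort a comparison, the groups must differ systematically in viable tissue. Yours share a batch and a drug dose, and are randomised just before staining. Size variation will only add scatter. Go ahead and take the ratio of the average totals as the cost of using less dye.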